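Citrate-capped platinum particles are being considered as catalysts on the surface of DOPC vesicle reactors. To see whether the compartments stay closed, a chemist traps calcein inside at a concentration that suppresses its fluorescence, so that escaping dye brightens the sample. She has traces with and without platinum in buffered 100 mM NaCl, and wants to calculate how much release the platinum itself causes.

Repeat both traces with sucrose replacing NaCl, at equal osmolarity, buffer, pH and dose. To see why, write release in saline as B + S + P + J, representing background, salt, particles and their joint effect. The blank contains B + S, so subtraction leaves P + J, however flat that blank is. In sucrose, subtraction leaves P, provided sugar is not protective. The difference between the two corrected values therefore estimates J. For citrate-stabilised gold, J can account for nearly everything. For platinum, its size must be measured.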